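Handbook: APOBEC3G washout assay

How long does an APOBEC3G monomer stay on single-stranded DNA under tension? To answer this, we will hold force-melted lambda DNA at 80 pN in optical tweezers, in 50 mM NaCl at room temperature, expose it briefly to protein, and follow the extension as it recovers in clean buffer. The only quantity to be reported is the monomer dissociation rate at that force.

Melted duplex is suitable for this assay. Its retained complementary strand causes trouble when the size of the shortening is used to infer bending, wrapping or compaction, because that size is around ten times the true single-strand value. Here the output is the monomer dissociation rate, which is similar on the two substrates at this force and salt. The complement can stay.

1. Catch one duplex and stretch it through the overstretching plateau. A normal plateau confirms that the beads are joined by a single molecule.
2. Engage the force clamp at 80 pN and leave it on throughout. The DNA must stay above about 60 pN to remain melted, and the rate is wanted at one defined force.
3. Record the bare extension, so that you can judge drift and the completeness of recovery.
4. Expose the tether briefly to 50 nM APOBEC3G. A short exposure limits the formation of oligomers, which leave much more slowly than monomers.
5. Switch to protein-free buffer and call that moment time zero. The exchange must be fast compared with dissociation, or continued binding will distort the decay.
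6. Follow the extension until it levels off, because a poorly defined endpoint biases the fitted rate.
7. Fit the recovery to x(t) = x_final − A exp(−kt), where A is the recovering amplitude and k is the dissociation rate. Let x_final vary, since some protein may remain bound. Treat A simply as a fitting parameter.
8. Repeat with fresh molecules, so that leftover protein does not accumulate between measurements.

Average k across tethers and report it as the monomer dissociation rate at 80 pN in 50 mM NaCl.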